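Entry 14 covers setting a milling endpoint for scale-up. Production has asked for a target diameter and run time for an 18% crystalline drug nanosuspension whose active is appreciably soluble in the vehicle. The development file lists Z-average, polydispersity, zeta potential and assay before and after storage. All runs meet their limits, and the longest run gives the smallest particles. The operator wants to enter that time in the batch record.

Hold the endpoint until the batches have been examined by microscopy. Light scattering can miss sparse needles, zeta potential addresses aggregation, and assay counts drug at any crystal size. Longer milling makes more soluble fines that can feed needle growth, particularly in warmth, so this endpoint could build failure into production. Inspect undiluted, redispersed samples at 200× and 500×, both fresh and after ten sealed days at room temperature and 40 °C. Disqualify runs showing needles over 2 µm. Set the endpoint from needle-free runs and confirm it on independent batches.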